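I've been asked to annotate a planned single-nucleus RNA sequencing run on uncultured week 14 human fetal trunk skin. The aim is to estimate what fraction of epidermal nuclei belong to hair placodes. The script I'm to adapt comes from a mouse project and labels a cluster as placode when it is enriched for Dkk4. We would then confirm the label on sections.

Simply swapping in the human gene name would lose the population I'm after. In single-nucleus data from human fetal skin, the placode cluster shows no DKK4 while expressing EDAR, SHH and FGF20 strongly. The script could return zero placode nuclei from a perfectly good library. I'll define the cluster with those three genes and divide its nuclei by all epidermal nuclei. I won't require KRT17 enrichment either, because human placodes lack it.

Sections won't rescue DKK4, as RNAscope on uncultured trunk skin is essentially blank too. I'll confirm the label with EDAR, co-staining for DKK4 and including a negative control probe. To make that blank reportable, I'll ask for live pieces of the same specimen and apply the treatment that works in week 12 scalp: about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, with vehicle in parallel. Staining there would validate the probe.

Those pieces will stay out of the sequencing pool, and my estimate will come from the EDAR, SHH and FGF20 cluster in uncultured tissue.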